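A mitochondrial biologist would naturally assume that protein which pellets after gentle detergent extraction has aggregated. From my reading, that can be too generous. The pellet also holds easily dispersed material, possibly loose assemblies or half-extracted membranes, so a membrane protein can look far more aggregated than it is.

Microbiologists have similar trouble when they estimate bacterial polysaccharide from the Congo red that disappears from a culture's liquid. Gentamicin, added to maintain plasmids, can precipitate the dye, and that loss gets counted as binding. My note on both: two things feed one number, and only one gets the credit.

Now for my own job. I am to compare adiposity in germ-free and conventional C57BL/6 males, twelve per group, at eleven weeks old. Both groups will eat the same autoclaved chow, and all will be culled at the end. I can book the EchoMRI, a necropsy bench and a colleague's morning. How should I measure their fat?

A scan would also give me one number from a mixture, and anything resembling the target would swell it. My equivalent of the dispersible material, or the precipitated dye, is gut contents. A germ-free caecum weighs about 3 g, against 0.5 g normally, and EchoMRI scores a variable part of it as fat. With only 2–4 g of real fat, leaner germ-free mice could appear to match the controls.

The microbiologist can leave out the gentamicin, but I can't just remove the caecum and rescan, since that introduces its own artefact, raising fat readings in conventional mice. Subtracting caecal mass from body weight leaves the fat reading as wrong as before.

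So dissected depots will be my primary outcome. I'll weigh each mouse, then remove and weigh the full caecum. My colleague, blind to group and caecal size, will weigh the interscapular brown, inguinal and visceral fat, cut to fixed boundaries. We'll compare each depot in grams.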